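The main fibre bundle leaving the mouse cerebellum runs through a cluster of brainstem neurons. I've been reading that tracer injected into the cerebellar nuclei can reach those neurons, probably along the bundle, even when the injection looks tidy. Their connections then get recorded as cerebellar ones.

Roots offer something similar. A red reporter protein meant to stay inside one cell's internal membranes partly remains free and enters adjoining cells, which then seem to express the gene. The routes differ, but both labels keep working after leaving their assigned place.

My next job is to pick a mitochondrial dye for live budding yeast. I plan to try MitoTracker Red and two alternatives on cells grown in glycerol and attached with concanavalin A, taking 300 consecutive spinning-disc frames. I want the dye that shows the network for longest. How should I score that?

My label could also outlast its stay in the target. The mitochondria are my injection site, and surrounding membranes are the adjoining cells. In illuminated mammalian cultures, MitoTracker Red moves into the endoplasmic reticulum, sustaining or even raising whole-cell intensity. For yeast on this microscope that is only a suspicion, but it could make a leaky dye win.

I'll rethreshold the mitochondria in each frame and compare their background-corrected retention with whole-cell retention, ranking by frames to 20% mitochondrial loss. I'll log the outside-to-inside signal ratio separately, along with swelling where I can resolve it. If the ratio climbs or the curves part, line profiles in a strain with a reticulum marker should show whether the dye is going there.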